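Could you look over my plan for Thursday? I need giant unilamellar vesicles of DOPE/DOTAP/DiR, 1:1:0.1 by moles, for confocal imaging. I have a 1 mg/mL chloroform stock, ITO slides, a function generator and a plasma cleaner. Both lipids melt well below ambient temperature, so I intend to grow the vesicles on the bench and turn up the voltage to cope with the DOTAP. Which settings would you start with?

Electroform with the chamber held at 3 ± 1 °C for three hours. On the bench, expect essentially no usable vesicles, even with plasma cleaning and extra voltage. Your roughly 5 mol% DiR promotes nonlamellar connections from about 20 °C upward, which probably stop the fluid bilayers from peeling apart.

Use plasma-cleaned slides and 150 mM sucrose, confirm the chamber temperature with a probe, and only then step the amplitude up from your DOPC value. Three degrees is a working value rather than a proven optimum. Once the vesicles have formed, you can image them at room temperature.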